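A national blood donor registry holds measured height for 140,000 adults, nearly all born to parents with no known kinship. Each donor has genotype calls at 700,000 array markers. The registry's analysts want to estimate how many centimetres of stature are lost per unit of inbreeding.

Start with inheritance. A segment received twice from one ancestor forms a long run of homozygosity, and even its untyped rare alleles are homozygous. Let F_ROH be the genome fraction in such runs. If rare recessives reduce height, then

height = a + βF_ROH + ε.

The convenient frequency-based estimator also counts coincidental matches at common SNPs, so F_UNI ≈ F_ROH + e, with e roughly unrelated to both F_ROH and height. Hence cov(height, F_UNI) ≈ β var(F_ROH), and

β_UNI ≈ β × var(F_ROH)/var(F_UNI).

Doubling the variance halves the slope. Sample size appears nowhere, and outbred donors, whose F_ROH varies little, give the greatest shrinkage.

Therefore, call runs over 1.5 Mb from unpruned autosomal calls (minor allele frequency at least 5%, missingness at most 3%), and divide their summed kilobases by 3,000,000. Within each ancestry, regress height on this fraction, age, sex and ten principal components.

The derivation assumes rare causes, and support varies between laboratories. Test it by entering both estimators in one model, where F_ROH should dominate.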